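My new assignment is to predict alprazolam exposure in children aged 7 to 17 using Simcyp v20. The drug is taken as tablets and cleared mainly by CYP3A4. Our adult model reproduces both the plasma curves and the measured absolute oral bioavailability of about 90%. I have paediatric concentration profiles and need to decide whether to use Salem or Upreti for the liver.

An oral CYP3A4 substrate makes me pause, because v20 bundles a developing intestine with Salem and an age-independent one with Upreti. When the gut wall removes much of the dose, that difference confounds the liver comparison, and gut curves need their own test.

Here, however, bioavailability is about 0.9. Since F = fa × Fg × Fh and none of those fractions exceeds one, the fraction escaping the gut, Fg, must be at least about 0.9. There is too little intestinal extraction for the pairing to matter much, so I will keep the defaults.

I will simulate our dosing once per liver profile, with CYP3A5 ontogeny the same in each. From the predicted/observed ratios for AUC, peak and trough, I will work out bias, 10^mean(log10 ratio), and absolute average fold error, 10^mean(|log10 ratio|). I want the latter as low as possible and no more than 2, with little slope in the ratios across age. Neither profile wins consistently elsewhere, so I will check the chosen one against our youngest children's curves before signing off.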